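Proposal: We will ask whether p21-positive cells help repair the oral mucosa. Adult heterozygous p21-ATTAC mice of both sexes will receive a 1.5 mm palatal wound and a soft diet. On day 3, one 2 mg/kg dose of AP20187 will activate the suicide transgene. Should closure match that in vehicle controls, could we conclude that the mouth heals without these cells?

Review: This aim takes one treatment as covering every relevant cell throughout repair. Cells that a tool misses, or reaches too late, carry on as normal and narrow the gap between groups. Cardiac researchers meet this when a fluorescent reporter, probably through lag, misses most newly activated fibroblasts and leaves them in the supposedly negative sample.

Your supposedly depleted mice could likewise retain working cells, and you would wrongly exclude their role. In skin, this dose can slow closure in homozygotes but do nothing detectable in heterozygotes, whose single copy probably supplies too little caspase. Skin also produces p21 from stored mRNA as soon as 90 minutes after injury, and ablation on day 3 can miss the period when the cells matter. Even the skin findings vary among labs, so for the palate I can only suspect both problems.

Please pilot homozygotes alongside heterozygotes, confirming copy number by genomic qPCR. Give drug or vehicle shortly before wounding, keep day 3 dosing as a separate cohort, and include drug-treated wild types. At 24 hours, count cells with p21 protein separately in epithelium and connective tissue. Measure closure on days 1–3, and confine your conclusion to populations that were demonstrably depleted.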